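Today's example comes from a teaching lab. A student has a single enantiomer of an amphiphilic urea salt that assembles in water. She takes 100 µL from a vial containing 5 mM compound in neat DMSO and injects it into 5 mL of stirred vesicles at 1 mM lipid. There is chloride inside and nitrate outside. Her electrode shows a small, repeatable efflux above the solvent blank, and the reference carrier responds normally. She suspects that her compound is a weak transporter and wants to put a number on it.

Run an ordinary dose series from the vial she already has. That is what will turn her small signal into a potency.

When would we distrust a feeble response from such a molecule? We would worry if it had been delivered from plain water, because self-associating salts can show no transport that way and still work from DMSO. That observation comes from one chemical family, and laboratories do not all agree. Mostly aqueous stocks can work, and anyone needing one should check it against DMSO at the same dose on the same vesicles. But look at her vial. It contains neat DMSO, and the aliquot went straight in. She has no aqueous result to revisit, so we carry on.

First, calculate the additions. Multiply the dose, as a fraction of lipid, by the lipid concentration and suspension volume, then divide by the stock concentration. Her 100 µL was 10 mol%, so 50, 200 and 300 µL give 5, 20 and 30 mol%.

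Second, run a solvent blank for each volume. Leakage caused by DMSO sets the highest usable dose.

Third, record replicate traces across that range, with intermediate doses, using one vesicle batch. Keep the stock at 5 mM throughout, since its concentration can influence aggregation.

Fourth, finish each run with detergent to define complete release. Express efflux at 270 seconds as a percentage of that total, and correct for the blank.

Fifth, fit those values to the Hill equation and read off the dose giving 50% efflux. Do not be surprised if it lies above 15 mol%. If she cannot reach half release within the solvent limit, she should say that the value exceeds her highest usable dose.

Finally, she reports the number together with the lipid, the time point and the 5 mM DMSO stock. If the curve says that the compound is weak under these conditions, she can accept that reading.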